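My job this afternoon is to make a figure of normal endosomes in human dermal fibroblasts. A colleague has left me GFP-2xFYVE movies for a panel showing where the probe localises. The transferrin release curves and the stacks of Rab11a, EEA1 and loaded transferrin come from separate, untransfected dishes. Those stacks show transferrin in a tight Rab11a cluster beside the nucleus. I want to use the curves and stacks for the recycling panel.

The recycling data come from dishes that never received the construct. Had those cells expressed 2xFYVE, even dimly, I would worry that it had sequestered PI3P and scattered Rab11a behind a normal release curve. A probe in another dish cannot do that, and I can see the loaded cluster directly.

I will assemble the panel as planned. I will subtract background, plot transferrin remaining as a fraction of its starting signal, and place a representative stack projection alongside. The legend will state which cells supplied each panel.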